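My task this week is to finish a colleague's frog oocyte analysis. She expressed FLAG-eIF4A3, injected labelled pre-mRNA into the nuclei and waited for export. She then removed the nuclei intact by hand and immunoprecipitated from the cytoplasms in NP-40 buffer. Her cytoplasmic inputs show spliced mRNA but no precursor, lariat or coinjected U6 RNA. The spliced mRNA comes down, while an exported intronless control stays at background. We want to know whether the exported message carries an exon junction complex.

Could anything besides a deposited complex plausibly explain this band? I would worry if the lysate held the reporter inside spliceosomes. Under mild conditions, eIF4A3 can bring those down even when it has not closed around the RNA. I would then use 1% Empigen BB during capture and washing to leave only the locked complex.

These samples are cytoplasms, though. Splicing took place in the nuclei she removed, and the lack of precursor, lariat and U6 shows that the separation was clean. There are no reporter-bearing spliceosomes here to supply that signal. The intronless control also argues against general RNA sticking. Her buffer suits the question, and I can analyse the gels as they are.

For each RNA, I will subtract background from the pellet band, divide by its cytoplasmic input band and multiply by the fraction of input loaded. I will plot spliced and intronless recovery together and report that exported spliced mRNA carries the complex. Since capture is incomplete, I will not equate recovery with the proportion of messages occupied.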